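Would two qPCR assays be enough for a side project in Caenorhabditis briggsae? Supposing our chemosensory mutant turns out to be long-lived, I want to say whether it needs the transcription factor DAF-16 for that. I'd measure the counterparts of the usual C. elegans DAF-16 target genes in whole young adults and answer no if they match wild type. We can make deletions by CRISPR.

Make a daf-16 null and test lifespan directly. In C. elegans daf-10(m79) sensory mutants at 20°C, the standard targets sod-3 and mtl-1 stay level in whole young adults, yet most of the longevity requires DAF-16. Your species may differ, but if it does the same, your answer would be wrong.

Measure the mutant's proportional lifespan gain over wild type, then the double mutant's over the null alone. A reduced gain means partial dependence, and an abolished one means full dependence. Answer no only if the gain stays intact.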